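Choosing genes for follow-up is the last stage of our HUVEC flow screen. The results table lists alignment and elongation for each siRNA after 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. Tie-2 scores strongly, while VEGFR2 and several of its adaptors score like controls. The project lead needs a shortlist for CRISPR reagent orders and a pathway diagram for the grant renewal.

The usual first move is to rank the scores and discard everything near zero. That could remove a real pathway, because HUVECs need VEGFR2 to align and elongate in M199, with or without growth supplements, but not in this screen's medium.

1. Keep Tie-2 on the shortlist, since its requirement holds in both bases.
2. Mark VEGFR2 and its adaptors as unresolved. Phosphorylation cannot decide their status, because shear activates VEGFR2 in EBM-2 anyway.
3. Retest them in M199 and EBM-2 beside nontargeting and Tie-2 controls. Use 2% serum, shared donors, a four-hour preincubation and 15 dyn/cm² throughout to isolate the base.
4. From channel summaries, calculate knockdown minus control in each medium and test the difference between those effects. This check matters because evidence for the VEGFR2 pattern is slim, and the adaptors may behave differently.
5. Order reagents for genes with reproducible defects in either medium, so that conditional requirements survive selection.
6. Label each diagram arrow with its medium, since neither condition establishes what living vessels require.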